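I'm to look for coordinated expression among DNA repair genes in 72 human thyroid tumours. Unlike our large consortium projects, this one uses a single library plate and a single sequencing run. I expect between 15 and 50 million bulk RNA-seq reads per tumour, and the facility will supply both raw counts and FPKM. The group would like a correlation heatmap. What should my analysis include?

The natural move is to correlate FPKM values, since there's only one batch. But even within a plate, many genes' tumour counts aren't proportional to total reads, so scaling leaves or creates trends that PCA can miss. In cohorts pooled across periods of very different depth, scaled data show false correlations and lose real ones. There I'd correct gene by gene using RUV-III, with subtype averages as replicates across plates.

What produces those errors? Most likely the leftover trends, reinforcing or opposing each other, but depth may merely mark other batch differences. That matters here: the size of the errors and the benefit of correction aren't established for one batch. Either way, I need to check.

I'll compute every gene's Spearman correlation between FPKM and raw read total, then compare the spread with spreads from repeatedly shuffled totals. If mine is wider than nearly all of them, I won't present the scaled correlations as biology. If it isn't, purity could still mislead me, so I'll draw the heatmap and read it with purity in mind.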